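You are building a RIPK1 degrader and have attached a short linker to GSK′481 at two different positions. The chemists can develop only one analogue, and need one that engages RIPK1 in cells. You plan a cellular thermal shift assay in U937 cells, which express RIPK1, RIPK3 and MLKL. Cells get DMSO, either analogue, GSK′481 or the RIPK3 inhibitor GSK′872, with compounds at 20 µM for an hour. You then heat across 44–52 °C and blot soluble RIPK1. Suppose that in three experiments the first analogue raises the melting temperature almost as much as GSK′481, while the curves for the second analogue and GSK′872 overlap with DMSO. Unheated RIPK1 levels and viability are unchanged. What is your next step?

U937 cells are human, which matters because GSK′481 strongly favours primate RIPK1 over the rodent protein. The parent shifts the melting curve here, so this temperature range can detect binding. GSK′872 leaves it unchanged, which argues against a general effect of adding a kinase inhibitor at this concentration.

I wonder whether the first analogue could keep RIPK1 soluble indirectly. These cells contain the necroptosis machinery, and recruitment into complexes could change solubility, but no death stimulus was added and viability is unchanged. Steady unheated RIPK1 levels exclude a simple abundance effect. DMSO can affect protein stability, but it is in the baseline too. Heating can make membranes leakier and admit an excluded compound, although a brief pulse at 44–52 °C should leave them largely intact. A reproducible shift from a close relative of a known ligand is most simply explained by binding.

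The linker changes more than the attachment point, since it can also alter solubility, permeability and efflux. The second analogue might therefore bind purified RIPK1 yet fail to reach it in cells. It might even bind without stabilizing, though that seems less likely when the same scaffold stabilizes well. I can't call it a nonbinder, but explaining its failure wouldn't change which compound has positive evidence.

At 20 µM, the first analogue could saturate RIPK1 despite having lost considerable affinity, so a nearly equal shift doesn't establish nearly equal potency. Still, the chemists asked for cellular engagement, and degraders can work without continuous full occupancy. Adding the ligase recruiter will change permeability and affinity again anyway.

I would give the chemists the first analogue and have them build the degrader from that linker position now. My one check would be to measure engagement across a concentration range with the first complete molecule. I am confident this is the right choice between the two, although whether it will produce efficient degradation remains open.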